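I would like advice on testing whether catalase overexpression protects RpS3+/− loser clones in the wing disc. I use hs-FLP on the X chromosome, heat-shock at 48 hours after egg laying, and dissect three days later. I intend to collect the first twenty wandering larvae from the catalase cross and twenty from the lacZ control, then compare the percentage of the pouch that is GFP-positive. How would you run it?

Taking larvae as they come is customary, but it lets the sex ratio masquerade as protection, because males have much lower Minute coverage than females. Sort them before dissecting, and compare catalase with lacZ within one sex, heat-shocked together. Moving FLP off the X will not help, as the difference holds with autosomal FLP and does not appear in neutral clones. To judge protection, also count the fraction of losers dying within two cell diameters of winners, through the whole disc depth. This measure has no detectable sex difference and can fall without coverage rising.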